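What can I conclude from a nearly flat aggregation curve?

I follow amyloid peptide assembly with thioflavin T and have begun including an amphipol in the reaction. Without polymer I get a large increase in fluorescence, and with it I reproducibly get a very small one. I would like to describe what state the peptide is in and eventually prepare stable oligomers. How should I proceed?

So far you can report only reduced fluorescence, and you need images before claiming inhibition. Aβ42 monomer incubated with non-ionic amphipol can yield abundant fibrils with very little signal, possibly because attached polymer obstructs the dye. Repeating the assay simply repeats that bias.

1. Check what the polymer met first. If it was monomer, even a small increase could conceal extensive fibril growth. Aβ42 oligomers preformed in dodecyl phosphocholine stay fibril-free in the same polymer, with an almost identical curve. To stabilize oligomers, therefore, make them first, add amphipol, and finally remove detergent with adsorbent beads.

2. Use negative-stain electron microscopy, which is the decisive step. Once the control has fibrils, sample both reactions at the same time. Dilute to about 15 μM, adsorb onto glow-discharged carbon grids for one minute, and apply 0.75% uranyl formate. Compare several fields and look for particles decorating the fibrils.

3. Examine polymer by itself, since empty particles and trapped oligomers can both appear as roughly 5 nm spheres. Staining also dilutes detergent, which may distort oligomers that need it.

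4. Combine the results. A weak signal with many fibrils means the dye is under-reporting. A weak signal with none supports suppression. In that case, identify the soluble species by size exclusion chromatography and either NMR or limited proteolysis.

5. For a number, spin down the aggregates and calculate the sedimented fraction as 1 − (supernatant concentration / total concentration). You can also add polymer to finished fibrils and watch for signal loss, although a steady signal leaves coating during growth possible. Both are suggested checks that you will need to validate.

The evidence for concealed fibrils is qualitative and confined to one peptide and polymer at pH 9. It does not prove coating, equal fibril mass, or unchanged kinetics. Your additive may really inhibit, and the dye remains useful once an independent method agrees with it for your mixture.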